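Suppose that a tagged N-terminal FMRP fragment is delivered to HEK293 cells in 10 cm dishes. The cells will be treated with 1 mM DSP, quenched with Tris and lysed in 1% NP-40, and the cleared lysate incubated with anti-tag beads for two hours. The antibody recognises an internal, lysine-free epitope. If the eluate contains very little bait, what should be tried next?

Chemical damage to the epitope is the usual suspect, but DSP attacks primary amines, and this epitope offers none.

Consider instead that the sample is divided by size before capture, and only one portion is examined. Such a step preferentially removes whatever clumps, leaving a remainder that is both smaller and atypical. Microbiologists meet this when rinsing seedling roots: aggregating Bacillus strains shed much of their thick biofilm, so strong colonizers give unimpressive counts.

Here the clearing spin corresponds to the rinse. The fragment belongs to large RNA-protein assemblies, which DSP probably ties into networks that sediment. A weak eluate would be blamed on the beads, although most bait never reached them, and extra antibody could not recover it.

The next thing to try is about a hundredfold less DSP. This fragment is largely insoluble at 0.5–1 mM and soluble at 1–10 µM, whereas four halvings of the original dose still leave more than 60 µM.

Treat washed cells in PBS with 0, 0.5, 1, 5, 10, 25, 50 and 100 µM for 30 minutes at room temperature. Quench with 20 mM Tris, pH 7.5, for 15 minutes. Run equal cell equivalents of pellet and supernatant on reducing blots, probing for the fragment and endogenous FMRP. Adopt the highest dose before either pellet-to-supernatant ratio clearly exceeds its untreated value. If a pilot is impossible, use 10 µM.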